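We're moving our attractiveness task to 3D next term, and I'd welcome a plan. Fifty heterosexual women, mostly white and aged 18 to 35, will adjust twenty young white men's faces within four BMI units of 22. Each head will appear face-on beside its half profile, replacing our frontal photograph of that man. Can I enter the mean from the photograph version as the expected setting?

That would probably be too low, since women choose about 1.4 BMI units more in two-view 3D. Add that for your provisional forecast. Then have your fifty women adjust both versions in randomized blocks, on two differently centred sliders, and average their 3D-minus-photograph differences.

If the means move with the slider's centre, suspect indifference or range bias and avoid calling them ideals. If the gap holds steady, try your measured value as the correction. If no gap appears, keep the photograph mean.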